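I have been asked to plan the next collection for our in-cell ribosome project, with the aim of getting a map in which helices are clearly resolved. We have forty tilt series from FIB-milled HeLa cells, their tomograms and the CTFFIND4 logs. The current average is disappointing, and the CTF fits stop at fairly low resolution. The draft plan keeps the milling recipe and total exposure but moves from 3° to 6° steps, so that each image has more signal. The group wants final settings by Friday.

What catches my eye is that the milling recipe stays the same. The draft roughly doubles the dose per image, but between about 1 and 9 e⁻/Å², extra dose raises the confidence score of untilted images while barely moving their fitted resolution. That limit tracks local thickness, possibly because a thick slab spans enough defocus to blur the outer Thon rings.

Before Friday, I will pull the score and fitted resolution from each image at zero tilt relative to the lamella, measure thickness in the matching tomogram, and plot resolution against thickness. The thickness that gives the fits we need becomes our milling target. I will pencil in 180 nm as a ceiling, although it is no established CTF threshold.

The relationship is only a correlation, so I must confirm that the first new lamellae are both thinner and fitted further.

For the map, I will keep 3° steps over ±60° at 120–130 e⁻/Å² total. Going to 6° would probably harm patch tracking and ribosome picking without extending the fits.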